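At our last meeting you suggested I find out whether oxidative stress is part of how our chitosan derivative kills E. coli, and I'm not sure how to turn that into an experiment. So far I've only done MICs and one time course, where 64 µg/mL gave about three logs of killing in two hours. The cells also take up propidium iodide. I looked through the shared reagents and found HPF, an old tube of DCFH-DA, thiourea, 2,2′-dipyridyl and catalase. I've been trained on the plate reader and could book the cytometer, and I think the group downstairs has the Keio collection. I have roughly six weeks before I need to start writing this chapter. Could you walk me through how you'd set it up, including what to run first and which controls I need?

Start by testing whether reducing oxidative stress improves survival. Your propidium iodide result suggests membrane damage, so any ROS could be a consequence of dying.

1. In weeks one and two, count survivors at 0, 30, 60 and 120 minutes with 64 µg/mL, using three independent cultures. Separately add thiourea (100 mM), dipyridyl (250 and 500 µM) or catalase (100 µg/mL) ten minutes beforehand. Include additive-only, solvent and heat-inactivated catalase controls, plus 1 to 2 mM peroxide to check rescue. Match the pH, since chitosan activity depends on it.
2. In weeks three and four, compare killing of Keio katG, ahpC, sodA and recA mutants with their parent, BW25113. Request them now. Try to borrow an anaerobic chamber too, using anaerobic starters and oxygen-purged medium. Undiminished killing there means ROS aren't required.
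3. In week five, measure HPF (5 µM) by cytometry at early time points, with and without each dipyridyl dose. Run unstained treated cells, peroxide-treated cells and propidium iodide in parallel. Watch for chitosan-induced clumping, which also lowers colony counts. Skip the old DCFH-DA, which oxidises readily and is nonspecific.
4. Keep week six for repeats.

Consistent rescue of about a log, together with hypersensitive mutants, supports a contribution from ROS. Thiourea or dipyridyl rescue alone is weak evidence because both can slow growth. Dipyridyl can also increase radicals and killing with a membrane-active compound, even when it's harmless alone and rescues other stresses. This varies by compound, so check yours in step 3. If survival never changes and HPF falls to baseline, you can write that ROS are probably not required. If the signal persists or rises, call the dipyridyl test inconclusive.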